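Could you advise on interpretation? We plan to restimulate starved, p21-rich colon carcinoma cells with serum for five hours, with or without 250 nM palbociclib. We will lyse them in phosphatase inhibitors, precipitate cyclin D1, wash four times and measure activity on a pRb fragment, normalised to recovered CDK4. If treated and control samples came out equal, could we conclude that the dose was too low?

Unequal recovery would be the usual concern, but your normalisation covers that. I would look harder at the gap between where the drug acts and where you measure it. Once a reversible inhibitor is washed away, an assay shows what the enzyme can do without it, and only for the complexes that the antibody collects.

Your four washes should remove palbociclib, and your antibody collects CDK4 both with and without p21. Equal signals could therefore lead you to abandon a dose that works.

In these cells, a dose that suppresses pRb phosphorylation leaves cyclin D1 precipitates with their activity and their CDK4 T172 phosphorylation. Both fall in p21 precipitates. Although most cyclin D1-CDK4 normally carries p21, the drug apparently leaves the active complexes without it, so the two pull-downs aren't interchangeable.

Judge the dose by phospho-T826 relative to total pRb in whole lysate. Split the remainder between cyclin D1, cyclin D3 and p21 antibodies, and report recovery alongside activity. If cellular phospho-pRb falls while cyclin-associated activity holds, stay at 250 nM.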